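A hasty reader calls a topoisomerase variant drug-sensitive because the usual dose gives half-maximal DNA breakage. Yet "half-maximal" refers to that enzyme's own maximum, which may have collapsed, leaving it resistant. Any measure scaled to something within the sample can stay normal while both quantities shrink.

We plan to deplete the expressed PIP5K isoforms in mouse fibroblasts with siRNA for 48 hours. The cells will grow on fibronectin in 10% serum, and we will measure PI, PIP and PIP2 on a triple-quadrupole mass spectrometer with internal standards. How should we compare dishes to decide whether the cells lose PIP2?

Dividing by PI would also make each sample its own yardstick, concealing any loss that the yardstick shares.

| Role | Breakage assay | Lipid assay |
|---|---|---|
| Quantity of interest | Broken DNA | PIP2 per cell |
| Reference | Own maximum | Own PI |
| False reassurance | Normal midpoint | Flat PIP2/PI |

The match is in the arithmetic only. Combined PIP5Kα/γ knockdown can lower PI in viable epithelial cells, for unknown reasons, so a fall in fibroblasts is a suspicion to test. It would mask PIP2 loss and raise PIP/PI, suggesting that the cells had compensated.

Compare identically seeded dishes for PI relative to its internal standard, counting cells too. Keep the ratio if PI is demonstrably stable. If it isn't, use an independent measure of input, but check its coefficient of variation (CV). Detecting a fractional change d takes about 16 × (CV/d)² replicates per group, or 16 when both are 20%. If that is out of reach, call the result undetermined and titrate a pan-PIP5K inhibitor for 30 minutes, testing PI afresh.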